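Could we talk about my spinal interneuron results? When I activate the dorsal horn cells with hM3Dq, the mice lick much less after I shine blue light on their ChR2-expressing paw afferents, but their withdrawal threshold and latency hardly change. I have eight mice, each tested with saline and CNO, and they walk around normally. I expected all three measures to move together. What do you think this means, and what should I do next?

My best guess is that these cells reduce the processing that drives sustained licking while sparing the fast reflex. The three measures need not move together, because withdrawal is organized spinally, whereas licking depends heavily on ascending pathways. Normal walking and preserved withdrawal also argue against gross motor impairment.

The first thing to exclude is an effect of CNO itself, which saline cannot control for. Test hM3Dq-negative mice with the same ChR2 expression and dose, blinded and counterbalanced, with at least 48 hours between sessions. Typically, 1 to 3 mg/kg is given about 30 minutes before testing. If controls also lick less, lower the dose or try deschloroclozapine at around 0.1 mg/kg, again in both groups.

Your withdrawal measures could also be insensitive, since optogenetic latencies often sit near their floor. Run five or six powers around threshold with brief pulses and high-speed video, and plot the paired differences with confidence intervals. Eight mice could easily hide a modest shift. Abrupt light also synchronizes afferents, which might mask an effect, so if pulses show nothing, try a 15 second linear ramp and compare each mouse's median latency and trial-to-trial variability under saline and CNO. This is exploratory for interneuron manipulations.

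If the dissociation holds, check whether it extends to capsaicin or pinch, and use light-paired place avoidance to ask whether the stimulus has become less aversive. Silencing the cells would then test whether they normally restrain licking. When you collect tissue, stain for Pax2 to see whether they are inhibitory, and check that hM3Dq has not spread to the DRG.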